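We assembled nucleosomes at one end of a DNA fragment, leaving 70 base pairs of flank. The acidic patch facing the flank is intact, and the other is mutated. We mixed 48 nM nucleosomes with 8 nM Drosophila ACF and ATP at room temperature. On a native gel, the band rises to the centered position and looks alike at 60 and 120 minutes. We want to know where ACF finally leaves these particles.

Start from what moves the band. ISWI drives the octamer toward its intact patch, giving the path starting end → center → far end. Centered particles migrate slowest, so the band should rise and then fall.

For two sequential steps with rate constants a and b, the centered fraction is approximately

C(t) = a[exp(−bt) − exp(−at)]/(a − b).

Sliding should slow as the DNA ahead shortens, making b smaller than a. C then has a broad peak resembling a plateau. Because ACF binds in pairs, at most 8/(2 × 48), or one twelfth, of these nucleosomes carry a pair at once, which stretches the peak further. Departure can take overnight to days.

It follows that you must wait longer and raise occupancy. Add samples at 4, 17, 48 and 90 hours, and run 100 nM ACF alongside, sampling from 15 seconds. Carry wild-type and no-ATP controls throughout.

The timing rests on qualitative gels, so accept an endpoint only when late samples several-fold apart agree and resemble the excess-enzyme result. Then identify the end by histone-DNA cross-linking.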